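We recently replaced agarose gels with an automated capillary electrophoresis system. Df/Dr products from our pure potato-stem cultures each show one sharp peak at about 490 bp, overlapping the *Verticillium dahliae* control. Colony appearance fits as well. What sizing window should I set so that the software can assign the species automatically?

No window can do that reliably. The potato-associated lookalike *Gibellulopsis nigrescens* can yield a product of the same length, as can *V. isaacii* and *V. longisporum* A1/D1. Set the software to print "presumptive". Then obtain an ITS1/ITS4 sequence from each culture and place it phylogenetically among trusted *Verticillium* and *Gibellulopsis* sequences. Release the name only after it clusters with *V. dahliae* and A1f/A1r, run with a positive control, excludes *V. longisporum*. Data on these false peaks are sparse, and a verified *G. nigrescens* sample will help show whether your setup produces them.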